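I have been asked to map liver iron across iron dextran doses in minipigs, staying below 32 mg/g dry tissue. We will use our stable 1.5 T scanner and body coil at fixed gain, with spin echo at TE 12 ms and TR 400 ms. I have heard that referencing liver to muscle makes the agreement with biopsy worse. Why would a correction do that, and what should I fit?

I can't say why, because the cause hasn't been established. Muscle might contribute random noise, or its signal might change systematically with growth or position in the coil. The loss itself is real in minipigs at these settings and iron levels, on one such scanner if not more. At my TR it amounts to a few hundredths of R².

My choice doesn't need the explanation. With scaling steady, I will fit ln(biopsy iron) = a + b × mean liver signal, keep that equation to this setup, and compare doses using its exponentiated predictions.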